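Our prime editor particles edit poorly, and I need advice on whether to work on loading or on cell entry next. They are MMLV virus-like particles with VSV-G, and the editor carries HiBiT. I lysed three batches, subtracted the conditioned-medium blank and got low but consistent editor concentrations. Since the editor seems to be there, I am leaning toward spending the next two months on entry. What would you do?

A lytic HiBiT reading from MMLV/VSV-G particles can include light that has nothing to do with the tag. It accompanies the particles, so medium from untransfected cells does not reveal it. Three batches containing almost no editor could therefore give just the low, consistent values you describe. Settle that before committing two months.

Begin by producing about three independent batches with the same editor minus HiBiT, in parallel with tagged batches and using the same concentration procedure. Quantify capsid in each by p30 ELISA. Assay both sets together at full strength, one tenth and one hundredth, with standards and buffer on that plate.

Next, remove the buffer signal from every value and choose a dilution in the linear range. The editor's own signal is S = T − U × (Pt/Pu), with T and Pt being the tagged reading and particle input, and U and Pu their untagged counterparts. Find the standard deviation across the untagged batches at input Pt. Convert S to an editor concentration only when it exceeds three such deviations.

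If it falls short, the editor is undetected above particle background. That does not prove it absent, but it removes your reason for thinking loading works, and I would tackle loading first.

If it passes narrowly, verify the editor by immunoblot, as reproducibility and proportional dilution cannot distinguish it from background. If tagged particles read around a hundredfold above untagged ones, your original concentrations were essentially right. In either case, establish that the editor is packaged by protease protection or fractionation before turning to entry. Treat untagged particles likewise, because their signal might also survive digestion.

For later entry experiments in live LgBiT-expressing cells, measure the untagged particles afresh. They may sit near baseline there, but the background is not well characterized across systems, and a value from one assay format does not transfer to another.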